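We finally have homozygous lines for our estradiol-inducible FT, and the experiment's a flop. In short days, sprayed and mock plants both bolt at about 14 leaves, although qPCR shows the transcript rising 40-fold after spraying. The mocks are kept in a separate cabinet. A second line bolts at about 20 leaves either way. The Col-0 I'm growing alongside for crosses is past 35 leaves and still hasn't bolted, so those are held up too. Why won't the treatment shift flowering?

Your lines are almost certainly leaky. Mocks bolting at 14 and 20 leaves, against over 35 for Col-0, suggest they already make enough FT to flower early. A 40-fold rise doesn't mean the baseline was negligible.

- Confirm this by comparing total FT transcript in untreated lines and Col-0 in the same short-day cabinet.
- Screen more independent lines for untreated plants that flower as late as Col-0, then test induction. If none qualify, rebuild with a tighter system.
- Meanwhile, treat the 20-leaf line earlier, since spraying may also have come after floral commitment. Try 10 to 20 µM estradiol with 0.01% Silwet every two days from day seven.

For your crosses, move some Col-0 to long days now, and sow fresh transgenics so that flowering overlaps.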